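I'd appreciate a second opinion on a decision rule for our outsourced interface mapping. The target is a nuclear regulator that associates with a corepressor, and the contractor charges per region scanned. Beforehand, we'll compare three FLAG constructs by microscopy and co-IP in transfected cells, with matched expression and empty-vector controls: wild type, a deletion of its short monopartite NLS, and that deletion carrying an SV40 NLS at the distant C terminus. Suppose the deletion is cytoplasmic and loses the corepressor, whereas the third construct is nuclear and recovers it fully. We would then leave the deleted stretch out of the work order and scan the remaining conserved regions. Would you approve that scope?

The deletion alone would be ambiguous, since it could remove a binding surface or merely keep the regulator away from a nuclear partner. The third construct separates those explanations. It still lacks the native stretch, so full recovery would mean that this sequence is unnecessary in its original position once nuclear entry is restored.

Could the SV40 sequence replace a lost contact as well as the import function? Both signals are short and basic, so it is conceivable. Would anything in the design exclude it? A terminus distant in sequence may be flexible or nearby in space, and could offer the corepressor much the same basic patch. Every construct that binds carries such a patch, and the only one without it never reaches the nucleus. Full recovery is therefore compatible with the native stretch being important for association. Substitution by SV40 is only a hypothesis, but omitting the stretch risks paying for a scan that skips a real determinant.

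I would not approve that scope. Keep the stretch in, and specify point mutants with no added NLS. Experimental evidence on import signals, though limited, points to the third residue of the four-residue core, which importin depends on least. Change it to alanine and, separately, to something milder, confirm nuclear localization, and compare co-IP with wild type.

A nuclear mutant that loses the corepressor would implicate the motif beyond import, without proving direct contact. If both still bind, the role of the remaining basic residues stays unresolved.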